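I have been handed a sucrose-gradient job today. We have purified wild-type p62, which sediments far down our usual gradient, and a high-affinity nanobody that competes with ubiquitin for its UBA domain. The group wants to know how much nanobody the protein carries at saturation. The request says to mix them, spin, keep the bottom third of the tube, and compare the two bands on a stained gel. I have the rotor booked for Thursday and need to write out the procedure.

Keeping only the bottom third assumes that p62 stays polymerized once bound. I cannot assume that just because the epitope is far from PB1. A UBA nanobody can disrupt p62 oligomers with PB1 intact, which on a sizing column means later elution, near a PB1 mutant. In my gradient it would mean slower sedimentation. The extra 13 kDa per subunit would not compensate, and I could discard the very complex I am meant to measure.

1. I will spin wild-type p62 alone and assembly-defective K7A/D69A in parallel tubes. The mutant gives me a measured landmark, which globular markers cannot do for such a disordered protein.
2. I will titrate nanobody against fixed p62, ending in excess over subunits with free binder well above the Kd. One tube gets nanobody alone.
3. I will keep every fraction and resuspend any pellet. The priority is the mutant's position and slightly below it. If that overlaps with free nanobody, I will spin longer or use a shallower gradient.
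4. I will check that p62 missing from the bottom reappears higher up at full length, which separates disassembly from precipitation or proteolysis. Sedimenting with the mutant will not prove it is monomeric.
5. I will measure the band ratio wherever the complex actually lies, using known amounts of both proteins as standards and subtracting the nanobody-only background.
6. If p62 shifts, I will count large particles by negative-stain electron microscopy. I will also request puncta counts in nanobody-expressing cells with and without bafilomycin A1. A persistent fall would argue against faster clearance, though ubiquitin competition could contribute.

Disruption is established for only one nanobody, by an unknown mechanism, so ours may be harmless. If it is disruptive, I should tell the group that a degrader based on it might clear only densely clustered targets.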